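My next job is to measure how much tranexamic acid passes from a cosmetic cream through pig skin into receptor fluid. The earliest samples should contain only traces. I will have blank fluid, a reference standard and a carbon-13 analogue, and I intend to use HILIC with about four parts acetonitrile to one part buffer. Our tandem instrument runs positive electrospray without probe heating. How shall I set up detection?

First I'll run a standard through the column in full scan at my working settings, looking for a co-eluting ion 41 above [M+H]⁺. With this eluent and source, tranexamic acid's acetonitrile adduct dominates, so simply entering the protonated mass would waste most of my signal.

The adduct quantifies properly in plasma with a labeled standard, but receptor fluid needs its own check. If the adduct is large, I'll spike blank fluid at low levels and measure both precursors in one batch, each against its carbon-13 counterpart. I'll take whichever wins on signal-to-noise, accuracy and precision.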